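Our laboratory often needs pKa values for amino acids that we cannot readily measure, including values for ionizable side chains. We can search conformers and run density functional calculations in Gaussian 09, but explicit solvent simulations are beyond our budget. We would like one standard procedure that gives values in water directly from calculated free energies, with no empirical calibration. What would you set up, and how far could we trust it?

Build the procedure around D-PCM with its escaped-charge compensation switched on. Part of the electron cloud falls outside any practical solute cavity, most noticeably for anionic and zwitterionic forms, and PCM variants deal with this differently. Most people choose IEF-PCM, which with UAKS radii can put pKa values about two units too high. Compensated D-PCM appears to remove upward bias and lowers overall error by something like 0.5–1 unit. Leave out the compensation and you lose the benefit.

1. Find each protonation state's best conformer, optimize it in solution and calculate thermal corrections. IEF-PCM/6-31+G* is adequate for this stage.
2. Obtain final energies with `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`. In the PCM block after the geometry, enter `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. The last keyword requests compensation.
3. Accept a job only if it reports compensation and the cavitation, dispersion and repulsion contributions. Then add its thermal correction.
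4. Put water, hydronium and hydroxide through the same workflow. Borrowing experimental solvation energies may upset error cancellation.
5. Evaluate HA + H2O → A⁻ + H3O⁺ at 298 K and 1 M. With ΔG in kcal/mol, pKa = ΔG/1.364 − 1.74.
6. Test autoionization with pKw = ΔG/1.364 − 3.48, expecting 15–16 rather than the true 14. Then tabulate signed errors by group for known compounds.

Lock the cavity and basis in your template. Cavity changes can shift results by many units, and larger basis sets usually make matters worse.

Allow roughly one unit of error for backbone carboxyls, two for amino groups and three for side chains. Arginine and tyrosine side chains often come out several units high. These settings were chosen and assessed on the same compound family, so compare solvent models on known analogues before going beyond it. If you later fit an offset, IEF-PCM or CPCM may serve at least as well.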